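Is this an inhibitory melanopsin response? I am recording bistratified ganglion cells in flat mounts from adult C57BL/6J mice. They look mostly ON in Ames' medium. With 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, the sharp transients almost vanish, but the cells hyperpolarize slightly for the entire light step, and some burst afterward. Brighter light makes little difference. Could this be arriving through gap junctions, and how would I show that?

Suspect surviving OFF input first, and test it by adding 1 μM ACET, a selective GluK1 antagonist. Your DNQX may leave some kainate receptors active, probably on OFF bipolar cells. The remaining excitation drops in light and returns in darkness, which would explain both the dip and the burst. Losing the transients does not prove blockade, and L-AP4 can unmask OFF input in apparently ON cells.

Record in control medium, after L-AP4, after adding D-AP5 and DNQX, and after adding ACET. Each time, give 15-second steps spanning roughly 11 to 13.5 log photons/cm²/s. Compare the lower voltage envelope in the last five seconds with baseline, and examine offset separately. Run time-matched recordings without ACET to exclude slow wash-in.

Leakage should mostly vanish in ACET. A melanopsin signal, even a relayed one, should survive as a slow, lingering depolarization that needs around 12 log photons/cm²/s and grows with brightness.

The evidence covers one cell type, and other labs' results are mixed, so check this in your own cells. Use membrane voltage, since population spike recordings may show nothing.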